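A step that removes unwanted material also removes any wanted material that behaves like it. Consider bacteria on seedling roots. We rinse to remove stray cells, but clumping Bacillus strains lose much of their thick biofilm as well. Count colonies afterwards, and an excellent colonizer can look ordinary. The count describes what withstood the handling.

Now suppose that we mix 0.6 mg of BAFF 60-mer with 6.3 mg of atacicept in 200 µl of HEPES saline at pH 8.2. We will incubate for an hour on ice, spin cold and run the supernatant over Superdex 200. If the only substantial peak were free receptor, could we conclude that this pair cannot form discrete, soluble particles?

Like the colony count, that trace reports on the survivors of a cleanup. The centrifuge does the rinsing, and the pellet holds whatever clumped. With these proteins on ice, that is essentially all the complex. We would underestimate its formation, and a glance at the heavy precipitate might persuade us that bivalent receptors had tied the ligand into a permanent network.

The roots cannot tell us what comes next, because it is a particular property of this pair, and its mechanism is unknown. The precipitate dissolves at room temperature into intact, coated particles. So before concluding anything, chill and rewarm an aliquot. Keep the main pellet, dissolve it in the same buffer at room temperature, and have the column, buffer and collector at room temperature too. Confirm both proteins in the early peak, then look for individual particles about 340 Å wide.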